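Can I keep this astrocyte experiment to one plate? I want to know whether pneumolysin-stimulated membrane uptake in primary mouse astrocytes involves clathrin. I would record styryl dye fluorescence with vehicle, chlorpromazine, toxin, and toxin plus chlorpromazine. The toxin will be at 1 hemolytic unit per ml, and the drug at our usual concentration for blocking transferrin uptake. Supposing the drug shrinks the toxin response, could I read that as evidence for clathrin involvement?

Yes, run it as designed and read a smaller response in the ordinary way.

The trouble with this pairing in glia comes at higher pneumolysin doses. There, chlorpromazine makes the exposure more cytotoxic and no longer reduces uptake, which can persuade people that clathrin plays no part. The remedy is to come down to about 1 hemolytic unit per ml, where the drug does inhibit. You are already at that concentration, so you have no need to add a toxin dilution series.

For the analysis, express each recording as F(t)/F(0), its fluorescence relative to the first frame. Divide the toxin curve by the vehicle curve, and divide the toxin-plus-drug curve by the drug-only curve. That second pairing matters because chlorpromazine can lower resting uptake too, and you want its effect on the stimulated part. Compare the two ratios across your independent cultures.

If the ratio is lower with the drug, write that uptake induced by 1 hemolytic unit per ml is chlorpromazine-sensitive, supporting a clathrin-mediated route at that dose.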